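A worm biologist would naturally assume that if detergent washes lamin out of early meiotic nuclei, their lining has loosened normally. But mutants missing a few phosphorylation sites pass that test while failing to move lamin inward, possibly because extraction needs only some phosphorylation. An easily satisfied readout conceals large shortfalls.

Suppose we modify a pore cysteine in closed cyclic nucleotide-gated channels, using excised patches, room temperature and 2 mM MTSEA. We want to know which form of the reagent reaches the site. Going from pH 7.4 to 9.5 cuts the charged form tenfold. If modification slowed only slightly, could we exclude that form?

The argument rests on a weak response to reducing something plentiful, yet any process near its ceiling responds weakly. Like the remaining phosphorylation, the remaining tenth of the charged MTSEA might be nearly enough, and we could reject the very species that reacts.

Modification at millimolar doses can approach a maximum rate, apparently set by slow exposure of the cysteine, so neither lost reagent nor extra thiolate has much effect. That evidence comes from one TRPV1 site and needs checking here. Use 2 and 0.1 mM at each pH. Plot the time constant against inverse concentration separately for the charged and neutral forms, allowing a nonzero intercept, and favour the form that puts all four conditions in order on one rising line.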